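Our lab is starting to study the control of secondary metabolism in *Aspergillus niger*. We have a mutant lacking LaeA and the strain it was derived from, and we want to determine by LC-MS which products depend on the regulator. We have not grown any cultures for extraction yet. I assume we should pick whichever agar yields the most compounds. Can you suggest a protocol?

Make Czapek yeast autolysate (CYA) agar your main medium. Yeast extract sucrose (YES) agar yields slightly more compounds, but it allows the mutant to make asperrubrol, atromentin and JBIR86, which it cannot do on CYA. Choosing by yield would make LaeA seem less important than it is.

1. Per liter, combine 30 g sucrose, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g KCl, 0.5 g MgSO₄·7H₂O, 10 mg FeSO₄·7H₂O, 10 mg ZnSO₄·7H₂O, 5 mg CuSO₄·5H₂O and 15 g agar.
2. Keep replicate plates of each strain dark at 25 °C for seven days.
3. Extract three plugs per plate in ethyl acetate, dichloromethane and methanol. Dry the extracts and reconstitute them in methanol.
4. Score gains as well as losses, reporting any additional medium separately.
5. Verify differences with an independent deletion. If culture pH differs between strains, repeat at controlled pH.

Support for this advice comes from a single lineage and incubation time, so check it with YES plates and a second harvest if you can.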